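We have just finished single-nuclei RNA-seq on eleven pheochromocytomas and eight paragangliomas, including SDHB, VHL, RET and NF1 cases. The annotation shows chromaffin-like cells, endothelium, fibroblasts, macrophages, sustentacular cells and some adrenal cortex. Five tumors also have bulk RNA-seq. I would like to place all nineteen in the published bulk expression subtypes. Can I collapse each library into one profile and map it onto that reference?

Collapse only the neoplastic chromaffin nuclei for your main result. Normal cells can range from almost none to most of the nuclei in these tumors, and that share need not match their contribution to bulk RNA. Including them can steer a tumor away from its subtype.

Select nuclei using chromaffin markers such as CHGA and TH together with inferred copy-number changes. Drop the other populations, including the diploid sustentacular cells, and sum raw counts per tumor. Even highly vascular subtypes can be recognized without their endothelium.

Quantile-normalize to the reference's log scale, then subtract each gene's average departure from the reference expectation for each tumor's genotype. Using the reference's variable genes and centering, project onto its fixed map and adopt the neighbors' subtype. A cortex-defined cluster signals contamination.

Keep whole-library profiles and neoplastic fractions to help explain disagreements, favoring the neoplastic call. Leave sparse tumors unassigned if resampling changes their label.

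Findings elsewhere are mixed, so verify which profile lands closer to its bulk partner in your five pairs, and inspect subtype markers.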